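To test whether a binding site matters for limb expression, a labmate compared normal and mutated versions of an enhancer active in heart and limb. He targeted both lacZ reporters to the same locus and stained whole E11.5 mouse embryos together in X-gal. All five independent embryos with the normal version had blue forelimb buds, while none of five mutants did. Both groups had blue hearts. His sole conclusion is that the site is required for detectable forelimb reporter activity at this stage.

Most people would compare the intact embryos side by side and count blue limb buds, and that is the right approach here.

The cardiac staining might prompt a reviewer to request histology. That would be justified if he were claiming heart-only activity for the mutant, or a silent liver. Liver signal can be lost to view at this age, apparently through a combination of blood colour and the overlying heart, so such claims call for xylene-free embedding and sections. His conclusion concerns only the forelimb buds, which are pale, project from the body and can be seen from several sides. Nothing about the liver problem implies that they need routine cutting.

Five concordant embryos per construct comfortably meet the usual requirement of two for targeted insertions. The mutants' blue hearts confirm a functional reporter and successful staining. He should present matched limb photographs, give the counts as 5/5 and 0/5, name whole-mount examination as the method, and keep his conclusion as written.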